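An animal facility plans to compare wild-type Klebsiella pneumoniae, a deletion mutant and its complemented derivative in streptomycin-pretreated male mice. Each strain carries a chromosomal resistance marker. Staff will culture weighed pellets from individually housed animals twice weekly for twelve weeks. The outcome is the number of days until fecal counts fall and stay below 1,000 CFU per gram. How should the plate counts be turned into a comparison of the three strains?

Begin with the quantity being requested. Fecal cultures mislead when a negative result is taken to mean an empty gut or failed internal rescue. In this model, derivatives of one strain can persist for two to three months after feces turn negative, and those questions require plating gut segments. Here the outcome is time above a stated fecal concentration. Bacteria remaining inside cannot make that outcome wrong, because pellets measure it directly.

1. Suspend a pellet of mass m grams in a total volume of V mL. If it contains C CFU per gram, the suspension contains Cm/V CFU per mL.

2. Dilute by a factor D and spread v mL on selective agar. The expected colony count is N = Cmv/(VD).

3. Rearrange to obtain C = NVD/(mv). Use a countable dilution for each sample.

4. Check that the assay resolves the threshold. One colony from undiluted suspension represents V/(mv). With 0.05 g in 0.5 mL and a total of 0.2 mL plated, that is 50 CFU per gram. The threshold then corresponds to about 20 colonies.

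5. List each mouse's concentrations by day. Find the last sample at or above 1,000 CFU per gram, and the next sample after it. The final observed crossing lies between those dates. Keep sampling through week twelve, so that a temporary dip is not taken for the end.

6. Treat a mouse still at or above the threshold on the last day as right-censored, since its duration is at least the length of follow-up.

7. Plot the fraction of mice yet to make that crossing for each strain, and compare groups with a time-to-event method that allows for the intervals between samples.

Go ahead with serial fecal culture as planned, and report the result as duration of shedding above 1,000 CFU per gram.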